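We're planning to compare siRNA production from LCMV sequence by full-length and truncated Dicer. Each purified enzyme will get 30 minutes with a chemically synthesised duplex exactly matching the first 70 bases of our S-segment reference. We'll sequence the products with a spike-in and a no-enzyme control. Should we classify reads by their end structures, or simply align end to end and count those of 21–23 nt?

A size window overcounts when another process supplies molecules of the same length, and terminal LCMV sequence brings one to mind. Infection generates apparently Dicer-independent RNAs with a non-templated 5′ G, probably from viral mRNA ends. They peak at 20 nt but reach your window even after RISC purification, so infected samples need soft-clipped alignment and a separate tally that spares other terminal reads.

Making those RNAs requires viral RNA synthesis, and your tubes have none. Your substrate is chemically made and has no added G. Align end to end, count 21–23-nt reads on both strands, normalise to the spike-in and subtract the no-enzyme background.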